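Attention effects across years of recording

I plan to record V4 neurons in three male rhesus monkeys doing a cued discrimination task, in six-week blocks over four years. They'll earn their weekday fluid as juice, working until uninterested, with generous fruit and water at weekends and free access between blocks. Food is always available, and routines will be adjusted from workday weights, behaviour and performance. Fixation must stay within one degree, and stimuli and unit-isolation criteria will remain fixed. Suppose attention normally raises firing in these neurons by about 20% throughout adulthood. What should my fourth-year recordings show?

You would expect attention to raise firing by about 20% in the fourth year, just as in the first. You will be sampling different neurons, but from the same area with the same stimuli, fixation window and isolation criteria.

The thing that might undo this is the years of fluid control. If it caused sustained dehydration or kidney damage, the later recordings could come from unwell, poorly engaged animals. That would require a deficit that accumulated or went uncorrected, and your schedule gives little opportunity for either. The monkeys drink until they lose interest on workdays, replenish every weekend and have free water between six-week blocks. Healthy kidneys handle the intervals by concentrating urine, which is a normal, reversible response. A meaningful shortfall would reduce eating and weight and alter behaviour within days, and you are already adjusting routines on those measures.

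Ordinary variation in thirst may affect how long an animal works, but it will be present in early and late years alike. Your effect also compares attended and unattended responses of the same neuron within a session, so both conditions share the animal's hydration state.

The straightforward expectation holds. Fourth-year recordings should show an average enhancement near 20%, with the usual scatter among cells and monkeys. A typical neuron firing 30 spikes per second to an unattended stimulus should fire about 36 when that stimulus is attended.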